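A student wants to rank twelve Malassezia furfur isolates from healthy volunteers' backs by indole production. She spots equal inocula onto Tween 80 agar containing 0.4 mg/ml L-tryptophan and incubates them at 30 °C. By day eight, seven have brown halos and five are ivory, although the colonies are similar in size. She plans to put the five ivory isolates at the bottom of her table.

Such plates arise when each strain's capacity interacts with its nutrients. Browning is greatest when tryptophan supplies the nitrogen alongside a separate carbon source, and sulfate or sulfide promotes it.

**1. Do the ivory isolates belong at the bottom?**

She cannot tell yet. Tween 80 agar can conceal capable producers at this dose, even when they grow well. How frequently it does so is unknown, so she must test her own isolates.

**2. How should she obtain a better ranking?**

She should replate all twelve on peptone-free mDixon or glucose, salts and lipid medium containing sulfate, using 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. From photographs on days 4 and 8, she ranks unsaturated colour against tryptophan-free and uninoculated controls. Pale isolates then get about ten days on the other base.

**3. What would establish a low producer?**

It must grow comparably and remain pale on both bases. She should also see a low ratio of blank-corrected supernatant OD400 to culture OD600, and low target indoles by LC-MS, comparing cultures with and without tryptophan.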